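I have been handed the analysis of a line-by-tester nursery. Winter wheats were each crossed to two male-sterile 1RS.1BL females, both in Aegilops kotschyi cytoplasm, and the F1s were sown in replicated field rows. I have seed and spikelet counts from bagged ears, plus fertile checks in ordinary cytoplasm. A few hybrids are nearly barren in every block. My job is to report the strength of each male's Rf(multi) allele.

I could rank the males by their means, but those means describe particular hybrids. Replication only shows that the barrenness is repeatable, and the checks only tie it to the cytoplasm. An allele that seems dead in an F1 can restore normally after one backcross, still as a single copy. Any male that restores with either female already has a working allele. The others must stay unclassified for now.

For those, I need maintainer pollen (1RS.1BL) on the F1s. Selfed progeny would mislead me, since restorer-bearing pollen tends to win. About half the backcross seedlings should type as 1B + 1RS.1BL. I will bag those and score them individually, next to the sterile females, wheat-cytoplasm checks and a known one-copy restorer.

I expect them to match that restorer at roughly 2 seeds per spikelet, in which case I will report a functional allele. That expectation comes from sparse greenhouse evidence, so I need to see it here. I will write "nonrestoring" only if sterility survives repeated backcrossing and both testers. The barren combinations get flagged as poor hybrids either way.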